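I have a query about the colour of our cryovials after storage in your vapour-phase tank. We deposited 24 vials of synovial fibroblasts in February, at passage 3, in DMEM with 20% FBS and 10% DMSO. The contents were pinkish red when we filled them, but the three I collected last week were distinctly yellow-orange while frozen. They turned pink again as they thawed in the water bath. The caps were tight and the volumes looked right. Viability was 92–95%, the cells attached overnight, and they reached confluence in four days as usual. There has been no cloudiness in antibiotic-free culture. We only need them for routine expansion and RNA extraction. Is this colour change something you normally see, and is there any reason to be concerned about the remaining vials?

Yes, this is normal for frozen medium containing phenol red, and there is no reason to be concerned about the remaining 21 vials.

Phenol red is a pH indicator. As ice forms, the salts, buffers and dye become concentrated in the small fraction of liquid that remains, and some buffer components can precipitate. Together with the low temperature, this shifts the pH and the dye's colour, often to yellow or orange. Thawing reverses these changes, which is why the pink returned in the water bath. The shade can vary between vials and batches of medium, so it is no guide to cell quality.

Your cultures are the best evidence here. Viability of 92 to 95%, overnight attachment and the usual time to confluence show that the cells have stored well. Yellowing from microbial growth would persist after thawing, and your antibiotic-free cultures have stayed clear.

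You can leave the vials where they are and use them as planned, with no extra testing or change to your freezing medium. For the next batch, the usual routine is all you need:

- Carry the vials on dry ice and keep the storage box out of the tank as briefly as possible.
- Thaw quickly at 37°C, dilute promptly in about 10 mL of warm medium, and remove the DMSO by spinning or changing the medium the next morning.
- For RNA comparisons, allow one passage after thawing and harvest at a consistent confluence and passage number, since both affect expression in synovial fibroblasts.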